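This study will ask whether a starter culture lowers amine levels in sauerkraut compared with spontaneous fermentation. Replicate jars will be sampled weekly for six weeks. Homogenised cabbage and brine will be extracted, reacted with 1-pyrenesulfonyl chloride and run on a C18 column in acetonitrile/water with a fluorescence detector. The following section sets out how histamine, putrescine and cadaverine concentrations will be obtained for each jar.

Peak assignment takes priority, because these three amines may produce five peaks. Putrescine and cadaverine, being linear, give one each. Fully labelled histamine can give three, spread over several minutes, all with excimer emission and the same doubly labelled mass. Matching one peak to each name would discard real histamine as impurity. The evidence for this pattern is slight, so counts and retention times will be determined here.

1. Extracts will be brought to about pH 9.6, with care because they are acidic and because signal declines from pH 10 upward. They will react with a few hundredfold excess of reagent for 15 minutes at 60 °C before quenching with proline.

2. Excitation will be at 350 nm and detection near 486 nm, favouring products with several pyrenes.

3. Each amine will be run on its own against a reagent blank. The entire chromatogram will be searched, including the region well ahead of putrescine, where two histamine peaks may lie. Candidates must scale with concentration and show excimer emission. Where possible, mass spectrometry will distinguish doubly labelled histamine, near m/z 640 when protonated, from a singly labelled product 264 lower.

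4. The gradient will be refined until cadaverine and the histamine peak directly following it reach a resolution of at least 1.5. Without this, an effect of the starter on histamine could be credited to cadaverine.

5. All verified histamine areas will be added into one response for every standard, spike and jar. This guards against changes in how histamine divides among its peaks.

6. Slopes in spiked sauerkraut will be compared with those in pure solution, since food matrices can suppress the response severalfold and an internal standard may not compensate. If they differ, known amounts will be added before extraction, response will be regressed on added concentration, and the original concentration will equal intercept/slope.

7. Spikes not used for calibration will establish recovery, which may remain incomplete despite calibration in matrix.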